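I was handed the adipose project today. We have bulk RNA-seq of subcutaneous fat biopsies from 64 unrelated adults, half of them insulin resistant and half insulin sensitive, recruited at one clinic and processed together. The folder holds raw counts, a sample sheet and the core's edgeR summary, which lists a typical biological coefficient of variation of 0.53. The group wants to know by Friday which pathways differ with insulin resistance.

My default is gene-set enrichment analysis (GSEA) with phenotype permutation. Is there any reason to depart from it?

There would be if the replicates were nearly alike, as cultures of one cell line can be. Counting noise then makes up much of the variance, so the signal-to-noise score climbs with read count. A few abundant, changed genes can carry a whole set, and because shuffled labels never reproduce their scores, the set looks falsely enriched.

These biopsies come from unrelated people, though, and squaring 0.53 gives a dispersion of about 0.28, comfortably above 0.1. Scores level off once counts are well beyond 1/0.28, or roughly four reads, so abundant genes have almost no advantage over moderately expressed ones.

I will go ahead as usual. I'll normalize by median of ratios, score each gene as the difference in group means divided by the sum of the standard deviations, and permute the insulin labels 1,000 times, which also preserves correlations between genes. Friday's report will list sets with a false discovery rate below 0.05 and their leading-edge genes.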